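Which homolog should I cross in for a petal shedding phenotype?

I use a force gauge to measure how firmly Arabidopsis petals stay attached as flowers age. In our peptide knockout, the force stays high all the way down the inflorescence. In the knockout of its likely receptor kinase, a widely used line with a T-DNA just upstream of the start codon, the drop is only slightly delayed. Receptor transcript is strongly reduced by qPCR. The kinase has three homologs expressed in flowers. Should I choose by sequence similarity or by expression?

Best answer: Hold off on choosing. An upstream insertion leaves the reading frame intact, and a little transcript can supply enough kinase for almost normal shedding. Your qPCR cannot settle that. A stronger double mutant would not settle it either, because a partial allele can be enhanced by genes in the same pathway or a parallel one.

Blot extracts from flower bases at the shedding stage, with wild type and, if available, a confirmed null to identify nonspecific bands. Check which products your antibody recognizes. If you see protein or cannot rule it out, obtain a deletion of the coding region and confirm protein loss.

Next, run that line, the T-DNA line, the peptide null and wild type through the gauge together. Compare how many plants are affected and how strongly, and back this up with an independent abscission marker. Use a rescue construct to exclude background mutations.

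If the deletion matches the peptide null, your gap needs no homolog to explain it, though a co-receptor remains possible. If it stays milder, cross the homolog mutants to the deletion.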